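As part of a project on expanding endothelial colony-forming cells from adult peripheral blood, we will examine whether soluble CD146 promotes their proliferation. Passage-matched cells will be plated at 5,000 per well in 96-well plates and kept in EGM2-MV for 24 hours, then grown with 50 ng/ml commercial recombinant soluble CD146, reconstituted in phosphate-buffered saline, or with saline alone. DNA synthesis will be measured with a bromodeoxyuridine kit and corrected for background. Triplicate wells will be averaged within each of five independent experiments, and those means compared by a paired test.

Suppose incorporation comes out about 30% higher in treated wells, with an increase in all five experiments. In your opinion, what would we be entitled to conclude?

Your saline control matches the solvent, so the first thing to consider is what else comes in the protein vial. Endotoxin matters because endothelial cells respond to it, helped by soluble CD14 in serum. However, at a typical specification of under 1 EU per microgram, your dose delivers under 0.05 EU/ml, roughly 5 pg/ml. That is an unlikely source of a 30% rise in DNA synthesis, and the lot certificate will tell you whether this estimate applies.

The formulation may also include albumin, trehalose or a fusion tag. Even a fiftyfold excess of carrier albumin adds only 2.5 µg/ml, against roughly a milligram per millilitre from the serum in EGM2-MV. Sugars are similarly diluted to insignificance, and an Fc tag, if present, is an improbable mitogen at around a nanomolar or less. Equal saline volumes dilute both media equally, while protein lost to the plastic would tend to shrink the effect.

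Finally, CD146 is an adhesion molecule, so could treated wells simply retain more cells? They would need to hold about 30% more labelled cells through attachment or washing alone. Your cells attach for 24 hours before treatment, and both arms receive the same bromodeoxyuridine exposure, fixation and denaturation, so that is unlikely without visible cell loss in the controls.

You would be entitled to conclude that this soluble CD146 preparation, at 50 ng/ml, increases DNA synthesis per well by about 30% in these cells under your culture conditions, reported with the confidence interval from your paired analysis. That is good support for a proliferative effect. It does not translate directly into 30% more cells, so a claim of improved expansion would need cell counts over successive passages, and its generality depends on how many donors the five experiments represent.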